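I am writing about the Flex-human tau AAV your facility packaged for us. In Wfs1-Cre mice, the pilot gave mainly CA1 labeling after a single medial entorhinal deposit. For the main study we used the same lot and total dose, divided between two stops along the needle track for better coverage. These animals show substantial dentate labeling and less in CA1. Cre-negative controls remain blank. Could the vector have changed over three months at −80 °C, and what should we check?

Three months at −80 °C is very unlikely to matter, and degradation would weaken labeling without redirecting it. More likely, one stop was deeper than your pilot. Even in Wfs1-Cre mice, depth affects the destination: at AP −4.85 and ML +3.45 mm, DV −3.3 favors CA1, whereas DV −3.7 gives dentate spread with less in CA1. Ventral Wfs1 cells may include dentate-projecting stellate cells, though that is unproven. A stop could also have spilled into the hippocampus. Blank Cre-negative controls exclude neither.

1. Compare tracks and injection sites between cohorts first, looking for a ventral shift.
2. See what is labeled in the dentate. A molecular layer band indicates perforant path axons. Granule cells lack Wfs1, so tau in their somata suggests transfer. Vector RNA in situ can check for direct transduction.
3. Costain entorhinal sections for human tau, Wfs1 and reelin. Tau in many reelin-positive cells supports stellate recruitment.

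I would return to the pilot's single deposit and depth in three mice using this lot, and avoid pooling the two cohorts. If dentate labeling persists with confirmed dorsal placement, check the Cre line's breeding history and have an aliquot retitered.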